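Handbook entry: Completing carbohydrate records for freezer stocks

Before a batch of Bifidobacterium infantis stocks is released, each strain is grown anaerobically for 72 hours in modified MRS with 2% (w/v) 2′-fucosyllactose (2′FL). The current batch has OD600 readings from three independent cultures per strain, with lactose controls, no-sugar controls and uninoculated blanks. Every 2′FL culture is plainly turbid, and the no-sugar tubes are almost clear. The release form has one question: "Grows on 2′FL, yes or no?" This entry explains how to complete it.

Use the readings you already have. The choice of 2% becomes a problem when final OD is used to rank strains or label them weak or moderate. Biomass can peak at a lower sugar concentration and then fall, so grading calls for a series extending well below 2%. This form asks only whether growth occurred, and every strain has visibly grown. A higher yield at another concentration would leave each answer unchanged.

1. Inspect the uninoculated blanks. They should be clear, because contamination or precipitated medium could otherwise be mistaken for growth of the stock.

2. Subtract the matching blank from each reading. Modified MRS contributes its own absorbance, which should not be counted as cells.

3. Check that the lactose controls grew. This shows that the inoculum was viable and that the medium and anaerobic conditions supported it.

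4. Compare each strain's 2′FL readings with its own no-sugar readings. The base medium and sugar carried over with the inoculum can support a little growth, so the evidence that matters is a clear increase above that background.

5. Confirm that the increase appears in all three independent cultures. Agreement guards against a mislabeled or contaminated tube. Repeat a strain if its replicates conflict or its controls fail.

6. Enter "yes" for each strain that passes these checks. No further concentrations are needed, because clear growth over the control fully answers the question on the form.

7. File the readings with the medium, incubation time and substrate concentration, so that the check can be repeated on the next batch. A suitable record is "Clear growth over the no-sugar control on 2% (w/v) 2′FL in modified MRS after 72 hours." Then release the stocks as usual.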